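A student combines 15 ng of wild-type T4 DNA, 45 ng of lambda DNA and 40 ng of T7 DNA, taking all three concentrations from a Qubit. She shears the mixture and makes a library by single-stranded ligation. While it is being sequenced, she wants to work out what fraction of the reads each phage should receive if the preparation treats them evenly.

A quick answer of 15%, 45% and 40% would put T4 more than twofold too low and make a fair library look biased. To see why, follow the DNA from the tube to the reads.

First, the fluorometer converts dye signal into mass as though all DNA responded like its standard. T4's cytosines are hydroxymethylated and glucosylated, and its DNA appears to give only about a third of the usual signal. If m is the reported mass, the mass delivered is proportional to k × m, with k near 3 for T4 and 1 for ordinary DNA.

Second, absorbance lets us estimate k. For each stock, thoroughly cleared of RNA and free nucleotides, let R be the absorbance concentration divided by the Qubit concentration. The assays can disagree even for ordinary DNA, so k = R/R₀, where R₀ is the typical ratio for the lambda and T7 stocks.

Third, fragment numbers scale with mass. If a fraction e of the fragments becomes readable, a genome's reads scale with e × k × m. Single-stranded ligation recovers T4 fairly well, so e approximately cancels on normalizing:

Read share = k × m / Σ(k × m).

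That cancellation fails for tagmentation, which disfavors T4 severalfold, and for multiple displacement amplification, which can cut its share a hundredfold or more.

Fourth, substitute the student's masses. The weights are 45, 45 and 40, totaling 130, so she should expect about 35% T4, 35% lambda and 31% T7. For a nominal T4 fraction f, the expression reduces to 3f/(1 + 2f), so the excess approaches threefold as T4 becomes rarer.

Finally, the assumptions are approximate. Dye interference is inferred, absorbance is imperfect, and a remaining ligation penalty could leave T4 below the prediction. She should measure k on her own stocks and treat an excess that matches it as a sign of quantification error.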